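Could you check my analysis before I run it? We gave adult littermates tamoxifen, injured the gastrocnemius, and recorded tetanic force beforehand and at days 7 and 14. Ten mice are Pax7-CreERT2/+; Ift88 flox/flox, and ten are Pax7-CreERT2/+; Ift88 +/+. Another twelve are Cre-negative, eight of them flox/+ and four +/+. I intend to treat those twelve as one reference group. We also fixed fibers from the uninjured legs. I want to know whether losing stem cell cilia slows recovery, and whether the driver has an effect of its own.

Your grouping is sound. Pooling flox/+ with +/+ causes trouble when the flox/+ mice carry Cre and receive tamoxifen. Their muscle stem cells then lose one Ift88 copy, which can reduce ciliation and regeneration and pull the control mean toward the knockouts. Your eight flox/+ mice have no Cre, so they retain both working copies. Combine the twelve as planned.

1. Divide each animal's force at days 7 and 14 by its own pre-injury force. This gives one recovery value per mouse per day.

2. To test the deletion, compare the ten knockouts with the ten Cre-positive +/+ mice. Both groups have the driver and received tamoxifen, so their difference isolates the loss of Ift88. The knockouts' drop from baseline is not enough by itself, because normal muscle may also still be weak.

3. To test the driver, compare the ten Cre-positive +/+ mice with all twelve Cre-negative mice. Every animal in this comparison has two working Ift88 copies. Keep the twelve out of the deletion test, since they cannot control for Cre effects.

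4. Obtain both comparisons from a repeated-measures model with group, day and their interaction. Report each difference with its confidence interval, and adjust for the planned comparisons. If the interval for the driver is wide, say that its effect remains uncertain.

5. Confirm cilia loss on about 20 uninjured fibers from each of at least four mice per genotype. Stain for PAX7 to find the stem cells, FOP to locate the ciliary base, and detyrosinated tubulin to show the shaft. Require a shaft, because FOP remains when the cilium is gone. Score cilia as absent, shorter than 1 µm or longer, and compare percentages per mouse.

You do not need to exclude any animals or correct for gene dosage.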